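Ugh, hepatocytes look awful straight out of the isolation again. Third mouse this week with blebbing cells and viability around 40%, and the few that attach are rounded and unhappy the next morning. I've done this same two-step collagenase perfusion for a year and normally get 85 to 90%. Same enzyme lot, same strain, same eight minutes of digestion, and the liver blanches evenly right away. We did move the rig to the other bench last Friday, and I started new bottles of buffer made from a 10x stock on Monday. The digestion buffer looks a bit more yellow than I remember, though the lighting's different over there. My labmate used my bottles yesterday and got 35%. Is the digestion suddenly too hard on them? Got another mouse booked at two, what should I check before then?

Suspect the new buffers first, since your labmate's prep failed too. Yellower phenol red suggests acidity, perhaps because 10x stocks often omit bicarbonate. A dilution error is next.

Before two:

- Measure both buffers' pH at 37°C, gassed as usual, aiming for 7.4.
- Check osmolality, expecting roughly 280 to 310 mOsm/kg.
- Confirm bicarbonate and HEPES additions, with EGTA only in the first buffer and calcium in the digestion buffer.
- Check for 37°C at the cannula tip at working flow, since the rig moved.

Whatever you find, use fresh buffers from commercial 1x or a working batch, and keep the eight minutes. If you can't verify pH and temperature in time, postpone the mouse. If viability stays low, a Percoll spin can recover live cells.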